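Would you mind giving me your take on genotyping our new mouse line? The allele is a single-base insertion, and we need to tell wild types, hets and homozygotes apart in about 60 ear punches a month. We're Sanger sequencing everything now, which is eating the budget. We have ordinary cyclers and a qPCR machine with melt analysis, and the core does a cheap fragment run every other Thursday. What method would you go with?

I'd use the core's fragment run, which resolves one base and separates all three genotypes. Amplify 120 to 200 bp with a FAM-labelled forward primer, a PIG-tailed reverse and plain Taq, finishing with 30 minutes at 60 °C so that incomplete A addition doesn't mimic a het. Keep products at −20 °C from cycling until the run, because in some assays Taq adds a second base even in the fridge, mimicking your insertion. Include sequenced controls of each genotype, amplified and stored with each batch, and check the first 20 or so mice against Sanger.

If the fortnightly wait adds cage costs, use a KASP or allele-specific probe assay on your qPCR machine for same-day results. A restriction digest is also good if the insertion happens to create or destroy a site. I'd skip melt analysis, since even high-resolution melting can struggle to separate the two homozygotes.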